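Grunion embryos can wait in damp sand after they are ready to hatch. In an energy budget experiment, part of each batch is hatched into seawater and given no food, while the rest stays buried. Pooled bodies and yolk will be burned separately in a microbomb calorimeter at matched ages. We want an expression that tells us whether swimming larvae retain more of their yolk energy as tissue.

Inspect the guts of both groups before burning anything. The reason follows from where the measured energy comes from.

Suppose yolk loses energy Y and supplies tissue gain T. True efficiency is T/Y. A hatched fish can also swallow microbes and debris that its buried sibling cannot reach. Digested material builds tissue, and undigested organic matter burns with the body. Call their combined contribution F.

The calorimeter then gives (T + F)/Y. Writing f = F/(T + F), apparent efficiency equals true efficiency multiplied by 1/(1 − f). If swallowing supplied a fifth of the gain, the estimate would be a quarter too high.

Heat output cannot reveal f, so find samples taken before swallowing began. Starting at the split, score yolk, foreign material and feces separately under a microscope, with buried siblings as the reference. Calculate efficiency only for ages preceding ingestion. Clearing guts later removes only the undigested part of F.

The supporting evidence is qualitative and comes from one frog, whose guts can fill within two days. Your inspection will show whether grunion behave similarly.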